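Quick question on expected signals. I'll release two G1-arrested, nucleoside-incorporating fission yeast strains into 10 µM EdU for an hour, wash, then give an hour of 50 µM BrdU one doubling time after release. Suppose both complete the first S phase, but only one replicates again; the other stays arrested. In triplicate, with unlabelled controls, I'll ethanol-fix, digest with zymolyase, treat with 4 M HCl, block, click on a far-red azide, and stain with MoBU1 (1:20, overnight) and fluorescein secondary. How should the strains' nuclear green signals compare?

Both of your strains will carry EdU, while your unlabelled controls won't, so any antibody binding to EdU would survive background subtraction and make the arrested strain look as if it had replicated again. Many BrdU antibodies do cross-react, and the click reaction won't necessarily mask every EdU. However, MoBU1 is the clone used for dual labelling precisely because it shows negligible EdU recognition. It would need to give a sizeable fraction of a true BrdU signal to blur your comparison, which is unlikely. The far-red dye won't contribute appreciably in the fluorescein channel either. An EdU-only sample would confirm both points.

The strains also have to be compared at the right time. EdU can delay the following cycle in fission yeast, so some cells may reach their second S phase after your BrdU pulse. That would reduce the positive fraction, but erasing the contrast would require nearly all of them to miss an hour-long window, and it wouldn't make the arrested cells green.

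Expect clear green nuclei in the strain that replicates again, in those cells passing through S phase during the pulse, and near-background green in the arrested strain. Both should have far-red nuclei from the first S phase.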